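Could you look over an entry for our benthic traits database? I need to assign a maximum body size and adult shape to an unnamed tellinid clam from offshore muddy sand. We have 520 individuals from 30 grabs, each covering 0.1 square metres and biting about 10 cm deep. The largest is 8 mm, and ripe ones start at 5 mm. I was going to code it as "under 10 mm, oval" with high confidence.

Mark both traits as provisional. Clams can keep growing and alter their outline after maturity, and all 30 grabs would miss animals living below their bite. Even within that layer, finding no large clams in 3 square metres gives a 95% upper density limit of about 3/area, or one per square metre. Patchiness loosens that limit.

Your priority is to find material from deep-cutting dredges that brought up plenty of sediment in the same region. Tabulate lengths by gear, penetration, sieved depth and area, and inspect bigger tellinids recorded under other names. Match candidates to yours by larval shell characters or DNA. Then plot height/length against length, since a continuing trend would mean that "oval" may describe only a stage.

For now, enter "largest observed 8 mm; ripe from 5 mm; shallow grabs only; full-grown size and shape unconfirmed." Do not adjust the number upward. Evidence for overlooked large adults is sparse and provides no correction factor. Raise your confidence if deep, bulky samples end at the same length.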